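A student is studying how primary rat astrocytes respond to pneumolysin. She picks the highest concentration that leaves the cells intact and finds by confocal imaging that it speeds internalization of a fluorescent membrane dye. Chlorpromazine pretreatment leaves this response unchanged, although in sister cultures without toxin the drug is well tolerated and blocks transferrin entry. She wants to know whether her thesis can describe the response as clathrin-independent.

**Question 1. Why must she first measure permeabilization with drug and toxin together?**

Tolerance of each does not guarantee tolerance of both. Chlorpromazine can block pneumolysin-induced uptake at a low toxin dose, yet increase cytotoxicity and fail to block at a higher one. Leakage or repair-associated uptake might replace the signal that the drug removed, although this mechanism is unproven. Her transferrin cultures contained no toxin and could show neither effect. Evidence for the interaction is limited and supplies no universal threshold, so she has to look for it in her own astrocytes.

**Question 2. How should she find a dose that gives an interpretable answer?**

She should titrate the toxin to well below her present concentration, running vehicle, inhibitor, toxin and the combination side by side at each level. In every group, she divides propidium iodide-positive cells by total cells during the uptake window. A usable dose stimulates uptake measurably, permeabilizes fewer than about 5% of cells and shows no added damage with inhibitor. If the drug sensitizes the cells, she lowers the toxin and compares at matched cytotoxicity. If no dose works, she needs another inhibitor.

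**Question 3. How does she get from those recordings to a conclusion?**

With F as fluorescence, she calculates R(t) = [F(t)/F(0)] with toxin ÷ [F(t)/F(0)] without toxin. The denominator is vehicle for toxin alone and inhibitor alone for the combination. She compares areas under R(t) within each experiment, verifies that the inhibitor was active, and tries unrelated perturbations, such as dynasore and potassium depletion, with the same damage checks.

If inhibition vanishes only where injury rises, those doses cannot identify the route. Independence becomes credible when several validated perturbations fail across doses in intact cells, and entry of the toxin itself needs a separate test. For now, she can write only that chlorpromazine did not reduce dye uptake at the tested dose.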